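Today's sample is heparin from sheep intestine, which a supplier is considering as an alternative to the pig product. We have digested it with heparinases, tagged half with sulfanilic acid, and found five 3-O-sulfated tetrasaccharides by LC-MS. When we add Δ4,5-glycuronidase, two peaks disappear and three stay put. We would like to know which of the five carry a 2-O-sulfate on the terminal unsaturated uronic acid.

If you wrote down "the three survivors," you may have invented sulfates. A 2-O-sulfate blocks glycuronidase, but these tetrasaccharides often resist without one, so those three remain unassigned. Ask the question directly by treating a fresh aliquot with Δ4,5 2-O-sulfatase alone. A sulfated peak shrinks while a product 79.96 Da lighter grows at another retention time. Then examine your untagged half alongside known compounds of both types. Terminal 2-O-sulfation pulls the absorbance maximum near 232 nm down about 2 nm. Commit to an assignment when both observations agree, and otherwise call it tentative.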